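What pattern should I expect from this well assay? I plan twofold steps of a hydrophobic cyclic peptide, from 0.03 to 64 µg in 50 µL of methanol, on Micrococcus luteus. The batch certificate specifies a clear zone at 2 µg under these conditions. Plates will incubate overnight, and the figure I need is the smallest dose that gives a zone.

Best answer: Your series takes a greasy material up to high concentration, where responses sometimes run backwards. An ethanolic plant extract, for instance, can make cells leak at low doses yet look harmless at high ones, possibly because its harmful components precipitate. Hydrophobic peptides can likewise lose their zones in heavily loaded wells, for unknown reasons.

That misleads you only if your conclusion rests on those wells. Yours rests on the bottom of the series. Since 2 µg is active, the smallest active dose is at or below it, whatever happens at 32 or 64 µg.

Expect zones at 2 µg that dwindle as you go down, probably to nothing. Run the series as planned and report the lowest dose that clears. If even 0.03 µg clears, continue downward as usual.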